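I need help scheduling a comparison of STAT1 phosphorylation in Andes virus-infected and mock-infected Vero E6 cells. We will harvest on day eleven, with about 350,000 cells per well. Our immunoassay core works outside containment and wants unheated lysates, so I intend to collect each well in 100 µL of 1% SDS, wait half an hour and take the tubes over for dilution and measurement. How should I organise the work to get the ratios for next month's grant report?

Postpone the delivery until you have shown that your buffer inactivates infected cells, and make 0.5% NP-40 for 30 minutes your first candidate. Your present plan could send live Andes virus to the core. Hantavirus in monolayers can survive unheated 1% SDS, even though that detergent works well on free particles, whereas the milder NP-40 can leave none detectable. The evidence for NP-40 is narrow, so allow several weeks for these steps inside containment.

1. Agree on the complete buffer with the core, including phosphatase and protease inhibitors. Do not substitute Triton X-100, which can also leave survivors.
2. Treat at least three day-eleven infected wells, using the most cells and least buffer that a real harvest could involve. Treat matching infected wells with saline.
3. Put both sets through two rounds of dilution and 100-kDa ultrafiltration, keeping the retained material.
4. Process uninfected lysate likewise, then add a little virus. Micelles can stay above the filter, and this control shows whether they would stop survivors from growing.
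5. Incubate everything on fresh cells for at least 7–9 days, with further passages if possible.
6. Examine the supernatants by immunostained plaque assay. Healthy-looking cells are no reassurance, because hantaviruses do little visible damage.
7. Require growth from both the saline and spiked controls. Reject the buffer if even one treated well yields virus, however low its titre, since outgrowth cannot tell you what fraction was killed.
8. Submit the results for biosafety approval.

You can then harvest the real experiment within the validated limits. Lyse mock and infected wells identically, match their protein concentrations, and have the core measure phosphorylated and total STAT1. Compare that ratio across independent infections. If the core later requests a different lysis recipe, validate it before sending anything more.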